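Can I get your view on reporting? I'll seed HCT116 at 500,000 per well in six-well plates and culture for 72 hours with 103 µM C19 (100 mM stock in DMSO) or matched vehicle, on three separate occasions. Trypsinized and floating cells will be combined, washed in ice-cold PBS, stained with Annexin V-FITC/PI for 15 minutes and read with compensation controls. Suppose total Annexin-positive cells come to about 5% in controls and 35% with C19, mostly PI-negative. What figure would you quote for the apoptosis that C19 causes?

Let's ask what differs between the wells besides C19. DMSO is about 0.1% in both, so it should cancel. Density won't, because controls will probably be confluent by 72 hours while treated wells may stay sparser. But crowding can account for no more than the controls' 5%, so it could shift our difference by only a few points.

Harvesting damage might not cancel either, since treated cells could be more fragile. To explain this gap, though, it would have to affect nearly a third of them while leaving their membranes tight to PI, which is unlikely with ordinary trypsinization. Pooling the floaters also removes the main source of unequal loss.

Finally, only treated cells carry compound, so any fluorescence from it would escape subtraction. We have no particular reason to expect that after washing, and an unstained treated aliquot would readily show it.

We'd quote an increase of about 30 percentage points in Annexin-positive cells, from 5% to 35%, after 72 hours with 103 µM C19, mostly early apoptotic, with the spread across the three experiments. Normalising to the 95% unaffected in controls gives about 32%, essentially the same answer. This describes the cells recovered at that time, rather than cumulative death.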